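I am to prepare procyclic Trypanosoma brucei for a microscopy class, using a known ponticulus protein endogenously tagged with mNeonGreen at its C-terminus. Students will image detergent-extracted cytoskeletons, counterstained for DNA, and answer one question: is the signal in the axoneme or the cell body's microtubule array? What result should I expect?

I'm altering a gene in order to watch its product, and that can change when the product reaches its destination. Ponticuli are bridges inside the doublet microtubules of mature flagella, yet C-terminal tagging can erase their proteins' preference for the old flagellum, possibly by replacing the 3′ untranslated region or disturbing interactions. Anyone comparing old and new flagella could mistake a late protein for an early one.

But the students are only asked where it is. These fusions still go to the axoneme, so arriving there early wouldn't change the answer. I expect a fluorescent line along the flagellum, and I'll prepare the one cell line as planned, with "axoneme" on the answer sheet.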